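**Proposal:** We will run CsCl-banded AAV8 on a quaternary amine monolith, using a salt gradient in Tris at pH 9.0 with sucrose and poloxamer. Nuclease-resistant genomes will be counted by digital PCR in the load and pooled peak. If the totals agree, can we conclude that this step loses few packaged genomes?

**Review:** Treating a peak as one substance is risky when related forms travel together, as bovine light chains do with antibody fragments during size exclusion. Here, capsids exposing VP1's N-terminus, which appear less potent, would survive banding and largely share the main peak. Resolving them calls for magnesium, at 10 mM for AAV8.

But overlap misleads only when the claim depends on which form is present. Yours concerns total packaged genomes, and both forms carry the same genome and rightly count on both sides of the balance. Matching totals would show little loss, within the assay's precision. Keep your buffer, multiply each titre by its volume, and report pool divided by load as genome recovery.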